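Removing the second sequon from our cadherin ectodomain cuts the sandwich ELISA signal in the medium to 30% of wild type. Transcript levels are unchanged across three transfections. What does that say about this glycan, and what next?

The glycan probably helps the ectodomain fold or get secreted, but so far you've only shown that less protein is detected in the medium. Unchanged transcript levels leave three main explanations:

- The mutant is retained or degraded in the ER, which is my first bet.
- It is secreted normally, but one ELISA antibody binds it less well.
- It is secreted and then clipped or aggregated.

Start with a reducing western of medium and lysate from both constructs, using an antibody against a tag or distant linear epitope. Treat aliquots with PNGase F to make the bands comparable. Before treatment, the mutant should run roughly 2 to 3 kDa smaller if that site is normally occupied.

Equal amounts in the medium would implicate the ELISA, so change the antibody pair or calibrate with purified mutant. Keep calcium at 1 to 2 mM and avoid EDTA, because cadherin conformation and protease resistance depend on it.

Less in the medium with more Endo H-sensitive protein in the lysate indicates ER retention. If both are low, look for rescue in the lysate after four to six hours with 10 µM MG132. Fragments in the medium suggest clipping, which an earlier harvest should reduce. A pulse-chase is the fallback if these results are ambiguous.

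Before crediting the glycan, disrupt the sequon a second way, for example by changing its serine or threonine to alanine if you originally replaced the asparagine. The same defect with both supports a role for the glycan, whereas a defect with only one implicates that substitution. If you mainly need protein, try expression at 30 to 32 °C, which often helps marginal folders.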